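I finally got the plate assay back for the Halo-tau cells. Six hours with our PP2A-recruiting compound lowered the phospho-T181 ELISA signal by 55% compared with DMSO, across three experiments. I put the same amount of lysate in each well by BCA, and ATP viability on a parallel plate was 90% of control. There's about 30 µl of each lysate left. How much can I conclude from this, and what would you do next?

You can conclude that the compound reproducibly lowers the pT181 signal per microgram of lysate without much toxicity. You can't yet call it dephosphorylation, because losing tau would give the same result, and BCA wouldn't reveal that. Chloroalkane Halo-dTAG bridges can deplete a Halo fusion without detectably dephosphorylating it, though yours may be unaffected. I'd spend the remaining lysate on total tau first.

1. Run a total tau ELISA on all three experiments, using phosphorylation-independent antibodies and dilutions in the linear range. A few microlitres should do. Unchanged tau supports reduced phosphorylation, whereas a matching fall points to degradation or lower expression. For anything between, compare pT181/total ratios.
2. Blot about 10 µl for pT181 and Halo in two colours, with a total protein stain. This also reveals cleavage, and can replace step 1 if you lack the kit.
3. Spike compound into DMSO lysate at the highest plausible carryover concentration to check for ELISA interference. Freeze the remainder at −80 °C.

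If the ratio falls, test the mechanism in fresh cells with a dose response at one and six hours. Include a nonbinding analogue, competition with excess Halo ligand and, ideally, knockdown of the recruited PP2A subunit. Okadaic acid is less informative because it raises tau phosphorylation by itself. Lyse with phosphatase inhibitors so the reaction can't continue in the tube.

If total tau falls instead, check the insoluble pellet and mRNA, then try rescue with a proteasome inhibitor. Before abandoning PP2A, try another tag pair, such as bromoTAG and dTAG with the non-covalent bridge BDPIC, since the fault may lie with the tag and ligand.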